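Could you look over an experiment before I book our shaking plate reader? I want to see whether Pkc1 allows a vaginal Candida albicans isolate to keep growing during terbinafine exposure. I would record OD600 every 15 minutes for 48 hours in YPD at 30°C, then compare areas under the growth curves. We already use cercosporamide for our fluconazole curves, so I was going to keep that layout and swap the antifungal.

Replace cercosporamide with staurosporine for the terbinafine runs. Although both antifungals block ergosterol synthesis, each needs its own compatible inhibitor. With terbinafine, cercosporamide can conceal Pkc1's contribution and has been reported to protect hypersensitive mutants. More frequent readings will not fix that.

Begin with staurosporine alone, in twofold dilutions spanning about 5–1,000 ng/mL, and take the highest dose retaining about 90% of growth in your reader. Run a terbinafine series with and without it, including mildly inhibitory concentrations. Subtract the blank, then divide each curve's area by that of its matching antifungal-free control. Smaller normalized areas with staurosporine indicate enhancement. Also compare the lowest concentrations giving 80% inhibition at 48 hours.

This advice rests on sparse evidence, so verify the pairing yourself. Combination curves that rise above inhibited terbinafine-only curves signal antagonism. If the inhibitor rescues a hypersensitive strain, a negative result is uninformative and you need another inhibitor. Include micafungin as a positive control, remembering that it demonstrates activity only.

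Finally, staurosporine acts on many kinases, so confirm any enhancement genetically before assigning it firmly to Pkc1.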